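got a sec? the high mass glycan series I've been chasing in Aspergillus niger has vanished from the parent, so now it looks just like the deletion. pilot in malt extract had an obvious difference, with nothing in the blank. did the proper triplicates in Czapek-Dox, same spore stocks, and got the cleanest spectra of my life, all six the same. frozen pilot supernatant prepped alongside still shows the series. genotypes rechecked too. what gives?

It's almost certainly the medium. The frozen pilot clears your prep and instrument, and the genotypes clear the strains. My bet is that the parent doesn't make the series in Czapek-Dox, so the deletion has nothing to lose. A. fumigatus can make its larger, Och1-dependent N-glycans in Sabouraud broth yet show none in minimal medium, probably because the gene is poorly expressed there. Your pathway may be off too, though A. niger could differ, or the proteins carrying those glycans aren't being secreted. Maltose strongly induces glucoamylase and other glycoproteins, whereas sucrose and nitrate give you a different secretome, pH and growth rate.

The other real possibility is that the series is malt carbohydrate that the parent modifies and the deletion doesn't. An uninoculated blank wouldn't catch that. Check this first by running the pilot supernatant with and without your release step, ideally after a TCA precipitation. A series that follows the protein and needs release is protein-linked. If it's there without release, you're chasing free oligosaccharides, and loss after amyloglucosidase would point to malt dextrins.

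Then grow both strains in malt extract (the pilot lot if you have it), Sabouraud, Czapek-Dox, Czapek-Dox with maltose replacing sucrose at 30 g/L, and Czapek-Dox with 0.5% peptone. Single flasks will do for scouting, with a blank for each medium. Sample at your usual time and two days later, recording pH and biomass, and run the supernatants on a gel. Rescue by maltose points to carbon source, especially if a strong new band appears. Rescue by peptone suggests nitrogen or growth, and a late appearance in plain Czapek-Dox means you harvested too early. If only malt or Sabouraud works, try matching its pH and adding trace elements, since standard Czapek-Dox has no added zinc or manganese.

Repeat the triplicates in the simplest medium that restores the series. If none of the variants does, malt extract is fine with the no-release control alongside, and it gives the pilot the replication it still needs. If you later need the mechanism, drive the gene from a constitutive promoter such as gpdA. Getting the series back in Czapek-Dox would point to low native expression. Hang on to those six clean spectra, because they're your evidence that the difference depends on growth conditions.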